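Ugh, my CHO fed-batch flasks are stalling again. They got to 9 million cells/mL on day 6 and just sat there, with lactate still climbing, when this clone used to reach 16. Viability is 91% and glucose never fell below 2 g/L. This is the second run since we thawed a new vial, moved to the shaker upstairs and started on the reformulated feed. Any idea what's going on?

My best bet is oxygen limitation on the upstairs shaker. A plateau with rising lactate, enough glucose and decent viability fits cells outgrowing their oxygen supply. With three changes at once, I'd check them in this order:

- The shaker may have a smaller orbit, which transfers less oxygen at the same rpm. Match the old setup, or start around 140 rpm on a 25 mm orbit, with vented flasks no more than 20 to 25% full after feeds. Check temperature, CO2 and humidity independently too.
- The new feed may be pushing up osmolality or leaving a nutrient short. If it is more concentrated, your old schedule could be overfeeding. Osmolality above roughly 400 mOsm/kg by day 6 would make me suspicious, in which case cut the volume or return to the old feed.
- The new vial is least likely if it came from the same bank and the seed train doubles normally. If growth was already slow before feeding, thaw another and allow at least three passages for recovery.

Today, measure pH, osmolality and ammonia, then move some stalled culture into a flask at half your usual fill. Renewed growth or slower lactate accumulation within two days supports oxygen limitation, although no response this late doesn't exclude it.

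For the next run, split one seed culture across both shakers with both feeds, in duplicate. Those eight flasks should tell you by day 7 or 8 whether the stall follows the shaker, the feed or the combination. If even the old shaker with the old feed stalls, suspect the cells or basal medium lot, so start a backup vial now. If the old feed is gone, compare the new one at full and two-thirds volume, topping up glucose separately.

Weigh a medium-only flask on each shaker over the run as well, since evaporation in a drier incubator can look just like overfeeding.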